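Can the commonest thing in a sample go unrecorded? It can on the first nCounter human microRNA panel, which may miss miR-124 in induced neurons that are full of it. The reason is unknown, but every other microRNA then appears to hold a larger share.

Or consider single-cell assays that add up several probes for each gene. Some probes contribute almost nothing, possibly because they bind poorly, so a gene with one good probe looks quieter than an equally active gene with three. Both methods turn uneven detection into apparent biology.

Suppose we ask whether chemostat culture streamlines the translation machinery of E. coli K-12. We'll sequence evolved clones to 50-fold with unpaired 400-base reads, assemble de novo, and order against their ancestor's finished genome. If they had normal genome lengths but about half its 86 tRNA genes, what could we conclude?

Nothing yet about streamlining. Our uneven detector is the assembly, which fails at repeats longer than a read. Those occupy little of the genome but hold many tRNA genes, so an artefact would look like targeted loss.

Indeed, about 46 is what unaltered K-12 gives by this route, and more coverage doesn't raise it. Tandem arrays that break contigs tend to leave no copy behind, and most tRNAs in rRNA operons go with them. So put the ancestor through the identical pipeline and compare locus by locus. Treat losses at shared repeat breaks as unresolved, and claim a deletion there only after sequencing across the locus with reads that span it.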